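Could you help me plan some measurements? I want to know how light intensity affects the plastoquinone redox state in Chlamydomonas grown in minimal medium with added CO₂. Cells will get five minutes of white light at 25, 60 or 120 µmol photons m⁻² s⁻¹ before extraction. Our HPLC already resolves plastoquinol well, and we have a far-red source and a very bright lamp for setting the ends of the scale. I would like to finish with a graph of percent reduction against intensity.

Make the reduced fraction of total plastoquinone (PQ) your main graph, because the bright lamp will not give you an upper limit. A brief saturating exposure may reduce about half of total PQ, while five minutes of moderate light can reduce about two-thirds. The short exposure captures the rapidly accessible pool. Over minutes, plastoquinol (PQH₂) probably exchanges with stored PQ, although that explanation is inferred.

1. Collect 10–15 million cells per glass-fiber filter, using replicate cultures. Illuminate them on the filter, keeping treatment durations equal.
2. Grind in dry-ice-cold ethyl acetate with the treatment light still on.
3. For the oxidized reference, give ten minutes of far-red light above 700 nm at 50 µmol m⁻² s⁻¹. Check that 20 µM DCMU gives a matching result.
4. For the reduced reference, give 30 seconds of white light at 2,000 µmol m⁻² s⁻¹. Check it with 5 µM DBMIB added one minute beforehand. Agreement supports saturation of the accessible pool only.
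5. Check both references independently with two-hour dark incubations, aerated for oxidation and anoxic for reduction. Avoid qL, which can stay near 1 despite strong PQ reduction.
6. Split every extract and reduce one aliquot with 5 mM NaBH₄. Divide the untreated PQH₂ signal by the treated signal to obtain F, the reduced fraction of total PQ.
7. Report F first, with both references and each light's spectrum, intensity and duration.
8. Then calculate 100 × (F − F_ox)/(F_red − F_ox). Call it an index and keep values above 100%. Even lower values may include exchange, so none is a literal thylakoid percentage. Propagate reference uncertainty, since the denominator is only about 0.3.
9. If samples overshoot, run a time course and track total PQ per cell to test for gradual recruitment or synthesis.

Repeat the calibration whenever the strain or growth conditions change.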